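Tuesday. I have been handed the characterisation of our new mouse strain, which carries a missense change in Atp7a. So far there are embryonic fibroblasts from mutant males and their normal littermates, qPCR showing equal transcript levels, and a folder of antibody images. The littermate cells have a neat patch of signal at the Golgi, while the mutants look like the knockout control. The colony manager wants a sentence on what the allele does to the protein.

I nearly wrote "degraded", but why can I see ATP7A at all? It is packed into one small compartment. Spread across the cell, the same amount could sink into background. With normal RNA, failed Golgi localisation should be my first suspicion, although I am borrowing that from limited human evidence. I will run a Western blot with equal loads of mutant, littermate and knockout lysate. A normal band means the protein is present but not concentrated. Only a weak or missing band would justify pursuing instability, once I have checked splicing.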